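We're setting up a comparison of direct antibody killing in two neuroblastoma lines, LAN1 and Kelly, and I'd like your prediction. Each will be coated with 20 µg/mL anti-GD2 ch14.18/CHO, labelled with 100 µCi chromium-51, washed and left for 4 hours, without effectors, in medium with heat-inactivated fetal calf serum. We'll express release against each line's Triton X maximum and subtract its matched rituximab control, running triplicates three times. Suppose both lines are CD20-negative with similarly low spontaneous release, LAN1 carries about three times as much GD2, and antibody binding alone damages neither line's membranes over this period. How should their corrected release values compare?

Chromium-51 enters as chromate, is reduced and retained inside cells, and escapes rapidly when membranes fail. More GD2 means more bound antibody, but that raises release only if something converts binding into membrane damage. Binding alone does not do so here, and there are no effectors, so the question is whether another component could.

The serum is the obvious candidate, since ch14.18 fixes complement and dense GD2 would favour lysis of LAN1. However, fetal calf serum has weak complement activity to begin with, and standard heat inactivation destroys essential heat-labile components. A visible effect would require a largely functional cascade to survive both heating and dilution in medium, which is very unlikely.

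The label and handling also deserve a look. Chromate and its radiation can stress cells, but this is an ordinary labelling dose over a short period, and the low spontaneous release shows that both lines tolerate it and the washes. Anti-GD2 may alter adhesion or clump cells, but intact cells keep their chromium and pellet when the plate is spun before sampling. Rituximab has no target on either line, so it provides a matched baseline for leakage, while each line's own Triton maximum corrects for differences in label uptake. None of these steps is likely to create appreciable antibody-specific release.

Corrected release should therefore be approximately zero for both LAN1 and Kelly, with scatter of roughly a few percentage points, including slightly negative values. LAN1's threefold higher GD2 should give no meaningful difference. This would show an absence of direct membrane lysis over four hours, while leaving slower growth inhibition or death, and killing with active complement or effector cells, untested.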